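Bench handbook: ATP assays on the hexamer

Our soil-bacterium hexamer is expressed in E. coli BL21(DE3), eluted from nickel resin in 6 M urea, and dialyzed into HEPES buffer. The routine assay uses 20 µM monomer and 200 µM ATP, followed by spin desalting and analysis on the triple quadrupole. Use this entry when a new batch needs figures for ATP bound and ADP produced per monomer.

1. **Extract protein that has never received ATP, starting on the day dialysis ends.** Host ATP and ADP can outlast urea purification. Protein-free blanks miss them, so they get counted as binding or product. Expect traces, but check every batch because supporting evidence is scant.

2. **Incubate hexamer and buffer, each with and without ATP, in replicate.** Never drop the ATP-free hexamer, which supplies the baseline after equal handling.

3. **Remove aliquots at time zero and at intervals.** Leave them unseparated so that released ADP is counted.

4. **Desalt the remainders alike and measure recovered protein.** Recovery varies between columns. Extract everything in 80% methanol with labeled internal standards.

5. **Prepare standards in confirmed nucleotide-free matrix.** Hexamer extract raises the intercept and must be analyzed as standard addition.

6. **Run solvent before ATP-free controls and confirm peak separation.** This excludes injector carryover and ADP formed from ATP in the source.

7. **Record three values for each nucleotide.** Total is (hexamer with ATP − buffer with ATP)/monomer. Baseline is (hexamer without ATP − plain buffer)/monomer. Net gain is total minus baseline. Use moles and each tube's own recovery. Only gains beyond replicate uncertainty count as additional binding.

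8. **Review the baseline.** If negligible, it needs no subtraction. If substantial, repeat with ATP bearing a different label from the standards, because net gain overlooks exchange.

9. **Mark occupancies as lower bounds.** Nucleotide escapes on the column, so switch to equilibrium measurements for short-lived complexes.

10. **Compute turnover from step 3.** Take the full reaction's ADP formation rate, subtract the ATP-only and hexamer-only rates to remove background, and divide by monomer concentration.

11. **Verify with phosphate release, a mock purification, and active-site mutants.** Give each its own baseline. Mutants can still bind and hydrolyze ATP, and EDTA may not stop an unusual ATPase, so neither defines zero.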